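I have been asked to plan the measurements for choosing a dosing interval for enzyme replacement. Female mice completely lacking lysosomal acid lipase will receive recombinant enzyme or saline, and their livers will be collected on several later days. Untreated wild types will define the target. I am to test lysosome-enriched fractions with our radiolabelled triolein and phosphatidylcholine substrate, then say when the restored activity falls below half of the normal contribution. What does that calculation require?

I need a clear distance between saline-treated knockouts and wild types, because restoration is (treated − saline)/(wild type − saline). With phosphatidylcholine as the only emulsifier, that denominator will be close to zero. Even undosed animals would look corrected, and I could not choose an interval.

So I'll include phosphatidylinositol, which is negatively charged and uncovers the deficit. I'll emulsify 300 µM triolein and its tracer with 45 µM phospholipid, three moles of phosphatidylcholine per mole of phosphatidylinositol, in 100 mM sodium acetate at pH 4.5, then add 5% fatty-acid-free albumin. Each reaction gets 100 µl of this and 100 µl of fraction containing 50 µg of protein. I'll count the fatty acid extracted after one hour at 37 °C.

Matching tubes with 20 µM Lalistat 2 will show how much of any gain belongs to the enzyme. I'll also probe every group for lysosomal markers, given the poorer enrichment of knockout fractions.

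I'll base the interval on when restoration, measured with phosphatidylinositol present, drops below 0.5.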